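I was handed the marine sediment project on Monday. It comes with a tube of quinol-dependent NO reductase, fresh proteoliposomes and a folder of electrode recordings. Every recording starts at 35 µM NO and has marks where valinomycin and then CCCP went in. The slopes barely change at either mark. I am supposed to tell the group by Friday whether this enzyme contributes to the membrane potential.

Each slope in that folder arises from several influences: the opposing gradient, the NO remaining, and whatever the additives do to the protein. If valinomycin relieves the voltage but also inhibits my enzyme, I could see no change at all. It was still present after the second mark, so CCCP gives me no independent answer.

I can't assume that this homologue is sensitive, since the evidence is narrow. I'll therefore start with solubilised protein, where there is no gradient to release, and compare each compound and their mixture against solvent at our usual doses, with our usual donor. If CCCP leaves that rate alone, it becomes my only uncoupler, at about 10 µM on fresh liposomes.

The starting NO bothers me too, because that much can hold back uncoupled vesicles in particular. I'll run paired traces down to zero and calculate uncoupled rate / coupled rate at a shared point near the optimum, perhaps 7 µM.

If I see stimulation, I'll need a second donor and a cytochrome c-dependent reductase as a negative control. Otherwise, I'll propose measuring the potential directly.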